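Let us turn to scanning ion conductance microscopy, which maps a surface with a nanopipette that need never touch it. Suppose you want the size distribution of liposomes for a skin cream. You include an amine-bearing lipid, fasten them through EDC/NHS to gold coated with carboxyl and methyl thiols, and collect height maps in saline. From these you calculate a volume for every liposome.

Your probe is gentle, but the liposomes met the gold before you began scanning. That coating can drag membranes flat and may break or miss the big ones. Volume arithmetic handles flattening alone, so your sizes could still come out far too small. Begin instead with poly-L-lysine on mica, activated with glutaraldehyde. Surprisingly, it tends to preserve both numbers and height better. We have only modest evidence, from exosomes, so run both supports, measure the same suspension by electron microscopy, and trust the one that comes closer.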